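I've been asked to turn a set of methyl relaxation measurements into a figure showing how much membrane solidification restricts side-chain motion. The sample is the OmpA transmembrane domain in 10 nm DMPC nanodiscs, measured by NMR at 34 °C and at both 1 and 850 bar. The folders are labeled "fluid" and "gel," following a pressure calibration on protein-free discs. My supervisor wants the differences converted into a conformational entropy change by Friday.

The calibration discs contained no protein. One small barrel can postpone gelation by about 600–650 bar, as though the lipid melted 10 °C lower. My estimated midpoint is therefore 60 × (34 − 25) + 625, or nearly 1200 bar. Both datasets may be fluid, making that entropy change an effect of compression alone. Offsets vary, so I'll first locate the loaded sample's inflection in acyl-chain proton intensity against pressure, then request relaxation data beyond it. Even there, I'll label only the outer lipids gelled, because simulations leave the nearest two shells disordered.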